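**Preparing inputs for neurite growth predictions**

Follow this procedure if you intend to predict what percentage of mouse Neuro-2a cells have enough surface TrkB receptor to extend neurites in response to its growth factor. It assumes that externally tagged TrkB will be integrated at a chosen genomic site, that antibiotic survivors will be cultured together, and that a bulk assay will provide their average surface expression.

1. Stain chilled live cells alongside untransfected Neuro-2a cells, which define background. HEK293 pools expressing GPR18 through Flp-In targeted integration range from undetectable to high expression, and similar unevenness, if present here, would distort your percentage.
2. Plot every cell's intensity, because omitting negatives inflates the receptor-bearing share.
3. Retain the average if there is one narrow positive peak, since the cells are then alike.
4. If intensities are broad or include negatives, try sampling from them to preserve those differences. Subtract background, clip at zero, scale to the bulk mean and predict from those values.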